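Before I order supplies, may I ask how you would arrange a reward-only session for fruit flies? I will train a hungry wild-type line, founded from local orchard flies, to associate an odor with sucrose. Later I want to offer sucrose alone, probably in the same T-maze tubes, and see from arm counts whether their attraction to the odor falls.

The expert replied, "Hold that session in agar housing vials. In hungry Canton-S flies, sucrose there cuts learned approach, sometimes to nothing, while sucrose in maze tubes does not. If your line shares that trait, the tubes would give you a false negative.

"Starve the flies for 16–20 hours and train them. Three hours later, give them five minutes in 25 ml vials holding 3 ml of 1% agar, lined with dried-sucrose paper or plain control paper. Keep odors out, because a novel one blocks the effect in Canton-S. Move them to sugar-free agar and test at six hours. Divide the excess of rewarded-odor choices over other choices by the total, average oppositely trained groups, and aim for ten such pairs per condition."

"Can I count on that working in my orchard flies?" the scientist asked.

"No, the rule isn't established for other wild-type strains. Your plain-paper comparison will tell you. If controls remember and sucrose changes nothing, check hunger, feeding and stray smells before calling the line resistant. Vials cost you nothing extra, so begin with them."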